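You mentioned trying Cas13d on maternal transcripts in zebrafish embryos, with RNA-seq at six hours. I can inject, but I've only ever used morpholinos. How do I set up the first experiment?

Inject about 1 nl at the one-cell stage, containing 200 to 300 pg of capped, polyadenylated RfxCas13d mRNA and 300 pg total of three guides against your transcript. For very early phenotypes, use purified protein, around 3 ng, which acts sooner. Buy synthetic guides, since in vitro transcribed ones can be toxic, and keep everything RNase-free.

Include uninjected, Cas13d-only and non-targeting controls, plus tbxta guides as a positive control, scored for short tails the next day.

Pilot with qPCR at four and six hours, aiming for at least 70% knockdown with intact rRNA. Then sequence three or more clutches, about 20 embryos per sample, matched at shield stage because delay mimics differential expression.

As with morpholinos, maternal protein persists, and phenotypes need confirming with independent guides or rescue.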